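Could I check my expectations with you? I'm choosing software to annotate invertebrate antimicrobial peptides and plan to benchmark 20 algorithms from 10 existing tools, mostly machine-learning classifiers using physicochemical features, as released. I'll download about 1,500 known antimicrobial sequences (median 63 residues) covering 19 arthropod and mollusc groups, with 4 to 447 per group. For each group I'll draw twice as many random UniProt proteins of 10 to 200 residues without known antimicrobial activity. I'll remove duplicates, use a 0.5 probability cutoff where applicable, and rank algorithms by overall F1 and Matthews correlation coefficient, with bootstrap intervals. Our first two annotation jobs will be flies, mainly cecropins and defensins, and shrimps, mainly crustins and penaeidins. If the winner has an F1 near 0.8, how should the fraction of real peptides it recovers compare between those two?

Let's start with what the score contains. F1 combines precision and recall across the pooled sequences, so large groups dominate it. An F1 of 0.8 could come from recovering 90% of three-quarters of the positives and only 40% of the rest, with precision a little above 0.8. Bootstrapping the pooled score would not reveal that split.

Now we ask whether these two jobs have reason to differ. Released classifiers have generally learned from collections rich in short, mature, cationic peptides. Fly cecropins and defensins, about 35 to 45 residues when mature, fit that pattern and may even be in the training sets. Crustins are often over 100 residues, with a whey acidic protein domain and frequently a long glycine-rich region. Penaeidins are cationic, but join a proline-rich region to a cysteine-rich one. Features averaged over these sequences can fall well outside the familiar pattern, so the difference could be large.

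Our routine steps can add to it. The median of 63 residues suggests that many downloads are precursors, whose signal peptides and propieces alter charge and hydrophobicity in both groups. Length limits may exclude crustins, and dropping unscored sequences would flatter recall. Removing duplicates within our set leaves overlap with training data untouched, while the 0.5 cutoff turns moderately lower scores for unfamiliar families into outright misses.

So we should expect higher recovery in flies and lower recovery in shrimps, possibly much lower for crustins, and we cannot assume 80% for both. The size of the gap needs measuring. We should report recall by group and family, count unscored sequences as misses, exclude close training matches where possible, and use the sequence form we will actually annotate. Then we choose a tool for each job, adding family profile searches for crustins and penaeidins.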